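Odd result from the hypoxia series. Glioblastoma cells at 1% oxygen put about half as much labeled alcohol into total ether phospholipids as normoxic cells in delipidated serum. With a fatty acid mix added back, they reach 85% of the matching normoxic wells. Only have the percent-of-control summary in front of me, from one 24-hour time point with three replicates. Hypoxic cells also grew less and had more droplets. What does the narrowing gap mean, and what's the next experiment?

My best guess is that hypoxic cells lack unsaturated fatty acids, since SCD needs oxygen. But the gap could also narrow because the mix lowered normoxic labeling, so I can't call it rescue yet.

1. I'll first pull absolute labeling per cell for all four groups, keeping ether PE and PC separate. Palmitate can lower control ether PC labeling while largely sparing ether PE, though your cells and mix may differ. A hypoxic rise, even in PE alone, supports rescue. A normoxic fall in both classes suggests tracer dilution or feedback, while one mainly in PC suggests shifted PC composition. A gap that vanishes per cell points to growth.
2. Next I'll compare BSA, 50 µM oleate, 50 µM palmitate and the mix at both oxygen levels, with 2, 4 and 8 hour pulses in pre-equilibrated medium. Rescue by oleate but not palmitate would implicate desaturation.
3. I'll measure alkyl, plasmalogen and neutral ether lipids separately, since plasmalogen formation also needs oxygen and droplets may hold the missing label.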